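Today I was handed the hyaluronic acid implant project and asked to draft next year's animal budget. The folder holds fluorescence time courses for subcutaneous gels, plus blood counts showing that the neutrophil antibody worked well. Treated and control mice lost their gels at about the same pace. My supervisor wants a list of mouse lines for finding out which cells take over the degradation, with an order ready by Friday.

Before I price anything, do I know that any cells take over? A trickle of neutrophils can reach a gel despite nearly empty blood, and it might deliver enough oxidant. For now I can only write that depletion changed little and their role is unresolved.

My first purchase should be gp91phox-deficient mice with controls of the same sex and background. Their neutrophils arrive but cannot mount an oxidative burst. I will normalize fluorescence to an early baseline and compare plateaus and half-lives, budgeting months of housing in case the gels persist.

Next comes irradiation with stem cell transplantation, with explants taken while gels are stable and as they start fading. Oxidized alginate, which hydrolyzes, should degrade equally in irradiated and healthy hosts. I also want depleted-to-control ratios of implant neutrophils, early and near the control half-life, using intracellular Ly6G staining.

If gels persist without the burst and break down as neutrophils return, that supports a key role for functional neutrophils. The evidence behind this approach is narrow, and establishing specificity would take neutrophil-restricted deletion or rescue with normal neutrophils. The other lines can wait.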